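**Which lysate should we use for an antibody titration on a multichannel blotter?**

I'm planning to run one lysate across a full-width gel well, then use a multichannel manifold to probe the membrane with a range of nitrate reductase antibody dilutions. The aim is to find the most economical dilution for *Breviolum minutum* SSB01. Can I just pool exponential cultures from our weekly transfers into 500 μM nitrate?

You could end up with nothing in any channel. SSB01 grown that way has a weak, variable or undetectable nitrate reductase band, and pooling flasks won't make it dependable. You might then blame the antibody, or decide that the cells aren't assimilating nitrate, with no grounds for either conclusion.

What works is four days in f/2 lacking nitrogen, followed by 500 μM nitrate under lights set to 150 μmol photons per square metre per second. Spin down half at three hours and the rest at six. Avoid ammonium, which suppresses the response, and darkness, which weakens it. Don't park the cells in nitrate-free medium before harvesting either, as the band is gone within six hours.

Run a little of each lysate on an ordinary blot at the supplier's suggested dilution, with purified plant enzyme and a cytochrome f loading control. Sort out the assay if either control fails. Then fill your wide well with whichever lysate is stronger near 110 kDa, and titrate against that.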